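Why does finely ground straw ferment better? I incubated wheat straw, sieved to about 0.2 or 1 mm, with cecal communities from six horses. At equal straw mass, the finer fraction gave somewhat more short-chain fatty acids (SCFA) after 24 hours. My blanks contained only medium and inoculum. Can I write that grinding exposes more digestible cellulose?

That may be part of it, but grinding also adds surface that could offer attachment sites or separate niches. Particles with no food value can modestly increase SCFA from gut communities, and smaller ones increase it more. Your blanks cannot reveal this.

Set up washed inert beads at both sizes and several loads from 0 to 500 mg per 2 mL. Give all these tubes, including the bead-free ones, the same fermentable carbon, because starving cultures would conceal any response. Try 5% glucose, where the effect can persist at 24 hours, and a level that roughly matches your straw's SCFA yield. Use the same six inocula and fit SCFA ~ bead size + bead mass + (1 | horse).

Then compare the fine-minus-coarse gaps for beads and straw at similar surface area, taking bead area as 6 × mass / (density × diameter). A comparable gap would weaken your cellulose claim, although the comparison is approximate. Findings differ among laboratories, so let these tubes tell you whether horse communities respond.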